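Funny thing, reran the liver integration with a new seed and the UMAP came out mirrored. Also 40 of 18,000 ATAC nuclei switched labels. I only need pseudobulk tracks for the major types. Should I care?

No, neither change matters for what you need. A UMAP's orientation is arbitrary, so a new seed can flip or rotate it without changing anything about which cells are neighbours. Forty of 18,000 nuclei is about 0.2%, which is very stable for a stochastic integration. Those are most likely borderline or low-coverage nuclei, and they won't visibly alter pseudobulk tracks for the major liver types.

Pick either run, save its barcode-to-label table along with the seed and package versions, and go ahead with the tracks. If you want the plot to match an earlier figure, just multiply the flipped axis by -1.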